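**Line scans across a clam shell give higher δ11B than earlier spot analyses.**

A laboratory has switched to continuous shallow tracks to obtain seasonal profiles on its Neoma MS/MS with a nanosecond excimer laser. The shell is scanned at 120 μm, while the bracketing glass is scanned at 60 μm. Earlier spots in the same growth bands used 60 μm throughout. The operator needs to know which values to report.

Carbonate δ11B on this system tends to increase when the sample beam is wider than the standard's, and this happens in shallow tracks as well as pits. Scanning therefore offers no protection. The cause is easy to dismiss because older spectrometers and plasma-loading models point to a decrease.

**Repeat the profile with one beam width.** Pick it from the band with the least boron, and scan shell and glass within 10 μm of each other at identical fluence and pulse rate. Leave the widths equal even if the shell sheds more material, since balancing mass does not help here.

**Confirm the diagnosis.** Keep the glass at 60 μm and run triplicate tracks on a uniform carbonate at 40, 60, 90 and 120 μm. Plot δ11B(d) − δ11B(60 μm) against (d/60)², looking for an upturn above one.

**Report the matched scans** once a similar secondary standard agrees with its accepted value. Do not repair the old profile with a slope obtained from spots. The effect has been characterised only sparsely, and its size changes with ablation mode and material.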